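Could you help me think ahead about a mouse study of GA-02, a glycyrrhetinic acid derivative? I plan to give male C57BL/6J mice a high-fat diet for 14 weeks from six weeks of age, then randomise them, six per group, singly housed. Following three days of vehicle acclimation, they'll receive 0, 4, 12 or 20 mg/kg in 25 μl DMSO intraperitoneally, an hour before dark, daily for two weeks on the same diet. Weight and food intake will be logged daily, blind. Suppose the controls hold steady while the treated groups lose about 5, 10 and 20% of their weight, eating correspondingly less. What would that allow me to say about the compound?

You could say that intraperitoneal GA-02 reduces food intake and body weight in a dose-dependent manner in diet-induced obese male mice, with a large effect at 20 mg/kg. Reduced eating would be the likely main driver of the loss.

It is reasonable to wonder whether daily abdominal injections could do this themselves, since handling, needle discomfort and DMSO can all put mice off their food. For that to explain your result, however, the zero-dose group would have to lose weight too. Those mice receive the same needle and the same 25 μl of DMSO at the same hour, and they hold steady. The volume is roughly 0.6 ml/kg for a 40 to 45 g mouse, and the three acclimation days absorb much of the initial handling response. Because the procedure is identical across groups, it cannot generate losses that climb from 5 to 10 to 20%. That gradient follows the amount of GA-02.

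The size of the effect also suits your design. At that starting weight, the losses would be roughly 2, 4 and 8 to 9 g. The upper two should stand well clear of ordinary fluctuation with six mice per group, although the lowest dose will be less precisely estimated. Randomisation and blind recording protect the comparison, and single housing lets you match each animal's intake to its own weight change.

Report the percentage weight change and cumulative intake against vehicle, with confidence intervals and a test for dose trend, treating the mouse as the experimental unit. These readouts do not identify why the animals eat less, so claims about satiety, leptin sensitisation or tolerability would belong to follow-up work. The finding itself would be that GA-02 lowers intake and produces up to about 20% weight loss in two weeks despite continued high-fat feeding.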